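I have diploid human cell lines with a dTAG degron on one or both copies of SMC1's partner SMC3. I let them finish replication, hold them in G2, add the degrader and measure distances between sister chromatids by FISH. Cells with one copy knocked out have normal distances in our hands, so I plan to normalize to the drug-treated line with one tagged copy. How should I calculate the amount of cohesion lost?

Normalizing to treated heterozygotes assumes that they stay normal, but yours lose cohesin that is already holding sisters together. Your knockout heterozygotes establish cohesion entirely with protein they keep. The proposed reference could therefore conceal much of the effect, possibly half.

For each line, subtract the mean distance with vehicle from the mean distance with drug. Report the singly tagged line as partial loss, and treat untagged cells to assess toxicity. Evidence across labs and systems is mixed, so use that line's drug-versus-vehicle difference to check whether its untagged allele protects it.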